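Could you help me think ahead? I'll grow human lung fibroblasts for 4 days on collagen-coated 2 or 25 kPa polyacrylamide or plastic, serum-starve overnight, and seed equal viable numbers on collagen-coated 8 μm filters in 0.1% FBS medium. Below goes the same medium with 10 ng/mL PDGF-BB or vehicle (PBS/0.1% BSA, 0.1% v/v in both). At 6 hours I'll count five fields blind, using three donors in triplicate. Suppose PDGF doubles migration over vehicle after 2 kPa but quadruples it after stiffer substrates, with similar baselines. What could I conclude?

Let's imagine we got this wrong and work backwards. Could the carrier have driven migration? We add only 1 µg/mL BSA, far less albumin than the 0.1% FBS already supplies, and both arms receive it. It cannot plausibly create a stiffness-dependent PDGF response.

The step our controls see least well is harvesting. If cells from soft gels attached poorly or lost more receptors to trypsin, they might appear less responsive. But we would need to roughly halve their stimulated migration while leaving baseline migration intact. With equal viable numbers, similar baselines and the same brief detachment, that is unlikely. Division is no better an explanation, since starved fibroblasts won't multiply appreciably within six hours of receiving PDGF.

We could conclude that prior culture on stiffer substrates makes these fibroblasts migrate more strongly in response to PDGF-BB, with about twice the fold response. Since all cells cross identical filters, the effect of conditioning persists after replating, at least long enough to affect this assay. The 2 versus 25 kPa comparison is our cleanest evidence, because plastic also differs chemically. We would need equal PDGF on both sides only if we wanted to distinguish directional chemotaxis from increased motility.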